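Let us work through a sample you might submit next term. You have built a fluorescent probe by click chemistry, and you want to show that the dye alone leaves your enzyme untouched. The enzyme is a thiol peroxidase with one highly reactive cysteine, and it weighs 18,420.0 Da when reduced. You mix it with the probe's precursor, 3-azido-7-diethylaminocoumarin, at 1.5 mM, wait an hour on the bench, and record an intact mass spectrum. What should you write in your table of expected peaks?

Write down three species: the reduced protein, a sulfenamide adduct, and protein that has lost sulfur. You may want to stop at the first, since we added neither copper nor alkyne. But a reactive thiol can attack an aryl-type azide directly, expelling nitrogen and leaving a sulfur–nitrogen bond. At millimolar azide, an hour at room temperature can be enough.

Now for the arithmetic. Whatever remains unmodified sits at 18,420.0 Da, and it need not be the tallest peak. For the adduct, take the azide's average mass and subtract nitrogen gas: 258.28 − 28.01 = 230.27 Da. That puts it at 18,650.3 Da. Do not expect a product near +256 Da, which would mean that the thiol had reacted with the coumarin and left the azide intact.

Then look to the left of the parent. Sulfur loss subtracts 32.06 Da, giving 18,387.9 Da, and you will never see it if your deconvolution window starts at 18,400. Keep it distinct from dehydroalanine, at −34.08 Da. We do not know where this species comes from, although the adduct may break down in the gas phase.

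How do you test these assignments? Run protein with vehicle alone, and run thiol-blocked protein with the azide. Both new peaks should be absent if they need the free thiol. Next, soften the ion source. If the −32 Da peak shrinks while the adduct grows, fragmentation is likely, and counting only the adduct understates modification. Then follow a time course at your working concentration, because the table predicts positions and not amounts. The evidence rests on one unusually reactive cysteine and one azide, and it does not establish the same for alkyl azides, ordinary cysteines or micromolar labeling.

Finally, change your dye control. The precursor carries a reactive group that your finished triazole lacks, so test the fluorophore with the corresponding aminocoumarin.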